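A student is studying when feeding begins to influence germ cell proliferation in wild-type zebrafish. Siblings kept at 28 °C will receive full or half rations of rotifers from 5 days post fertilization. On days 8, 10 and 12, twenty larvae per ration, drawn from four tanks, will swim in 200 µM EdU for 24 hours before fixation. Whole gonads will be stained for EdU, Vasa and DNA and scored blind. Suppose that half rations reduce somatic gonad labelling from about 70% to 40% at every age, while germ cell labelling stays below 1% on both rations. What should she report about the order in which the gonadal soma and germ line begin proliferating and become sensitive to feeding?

It is tempting to read this as soma first and germ line later, but consider what else would leave your student's germ cells unlabelled. Strong somatic labelling in the same gonads shows that EdU reaches the organ and that the detection chemistry works. A 24-hour exposure makes missed S phases an unlikely explanation for rapidly cycling cells, and blind scoring across four tanks makes observer bias or one odd tank unconvincing.

What the soma cannot show is that germ cells incorporate EdU when they replicate. That depends on their own nucleoside transport, thymidine kinase activity and competing nucleotide pools. A lineage relying mainly on newly synthesised thymidylate could divide while staying nearly blank. This deserves weight because zebrafish germ cell numbers are generally expected to start rising during the second week, so almost no labelling through day 13, even on full rations, would be surprising.

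The existing specimens offer an independent check. If fewer than 1% of germ cells replicate each day, their number should rise by only a few percent across the series. A substantial increase in Vasa-positive cells per whole gonad would therefore contradict quiescence. Stable counts would support it, although they could conceal division balanced by death.

The feeding comparison has its own limit, since labelling below 1% leaves almost no room to detect a reduction. The somatic effect, meanwhile, is already present at the first sampling, so its onset has not been observed.

She should report that the soma is proliferating and sensitive to ration by days 8–9, while the order of the two lineages remains unresolved. Poor EdU incorporation by dividing germ cells is a real, unproven risk. Before calling them quiescent or insensitive to feeding, she should count Vasa-positive cells per gonad by age and ration in her existing samples. I am confident only of the somatic conclusion.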